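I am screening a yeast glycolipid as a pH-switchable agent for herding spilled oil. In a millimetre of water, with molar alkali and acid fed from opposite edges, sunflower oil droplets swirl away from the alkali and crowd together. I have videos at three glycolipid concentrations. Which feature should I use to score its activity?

First film the same dish with no glycolipid, keeping both feeds, their rates and the depth identical. Molar acid and alkali can produce paired swirls themselves, possibly because of their densities, so outward flow alone does not show surfactant activity.

Measure two things in every video: circulation speed averaged over about two minutes, and the fraction of droplets in clusters. Credit the glycolipid only with differences from the blank. If swirling persists without it but crowding disappears, use crowding as your score, and report any change in speed separately.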